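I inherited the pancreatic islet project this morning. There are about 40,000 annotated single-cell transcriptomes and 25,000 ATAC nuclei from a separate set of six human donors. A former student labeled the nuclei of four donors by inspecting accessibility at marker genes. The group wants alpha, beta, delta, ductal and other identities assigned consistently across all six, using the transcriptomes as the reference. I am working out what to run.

These data come from different cells put through different assays, so only a learned alignment connects them. My instinct is to help it along with a linear classifier on the latent layer, trained on the RNA labels. But that loss rewards separating RNA cells, and my question concerns ATAC cells. It seldom improves transfer, and with GLUE I should expect worse calls even for types present in both assays. Perhaps it emphasizes distinctions that chromatin does not follow, though that explanation is untested.

I will therefore fit GLUE without labels, using unbinarized counts and peak–gene links. Then I will fit a 30-neighbor classifier to the embedded RNA cells and apply it to the nuclei.

If I try supervision, I will minimize original loss + λ × RNA cross-entropy, with the same seeds and neighbor readout as a λ = 0 control. Two of the student's donors will select λ, and the other two will provide the score, which is mean recall over shared types. Unless the improvement exceeds the scatter between runs, λ stays at zero.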